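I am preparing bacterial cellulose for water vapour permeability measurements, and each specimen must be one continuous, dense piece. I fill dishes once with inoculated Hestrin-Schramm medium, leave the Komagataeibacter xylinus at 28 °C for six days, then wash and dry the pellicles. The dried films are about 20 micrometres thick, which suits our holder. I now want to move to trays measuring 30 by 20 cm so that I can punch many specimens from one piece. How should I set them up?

The standard approach is to let the pellicle float in still medium, and its weakness is that growth stalls after about a week. People who need a thick slab get past that by feeding from above, which can submerge the pellicle and leave a stack of separate sheets. They need to anchor the first growth in mesh of about 1 mm aperture at the original liquid surface.

You fill once and reach your thickness in six days, so neither difficulty arises. Carry on without mesh or feeding. Ordinary static cellulose also dries denser than the anchored, fed product, which suits your measurements.

Match the medium depth and inoculum fraction of your dishes. Each tray has an area of 600 cm², so it takes 600 mL per centimetre of depth. Fit a cover that admits air, set the tray on a level shelf at 28 °C and leave it still for six days. Wash and dry as before, then measure thickness at the centre and edges before punching specimens.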